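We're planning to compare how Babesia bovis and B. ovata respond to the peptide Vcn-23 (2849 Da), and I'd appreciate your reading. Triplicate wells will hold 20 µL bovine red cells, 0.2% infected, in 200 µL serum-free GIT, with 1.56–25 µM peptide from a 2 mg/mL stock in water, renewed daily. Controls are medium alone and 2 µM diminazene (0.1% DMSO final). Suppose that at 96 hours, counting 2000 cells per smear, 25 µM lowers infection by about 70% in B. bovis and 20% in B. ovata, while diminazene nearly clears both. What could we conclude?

Peptide wells differ from medium controls in receiving water as well as peptide. The stock is about 702 µM, so reaching 25 µM requires about 7.1 µL per 200 µL, or 3.6% water. That lowers osmolality by roughly 10 mOsm/kg and dilutes nutrients only slightly, without accumulating when the medium is replaced daily. Red cell lysis requires a far larger osmotic drop, and even unequal sensitivity between the species would not plausibly turn this into 70% inhibition. The 0.1% DMSO is ordinarily tolerated and is present only with diminazene, so it cannot explain the peptide result.

Normalising each species to its own control does not completely cancel differences in growth. The same proportional slowing produces a larger endpoint reduction in a faster-growing culture. However, leaving 30% versus 80% of control infection represents about a fivefold difference on a logarithmic scale. If B. bovis expanded twentyfold, B. ovata would have to expand less than twofold for growth alone to explain the gap. Such poor growth would be obvious in the control smears.

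Counting precision matters mainly for the smaller effect. At an illustrative control parasitaemia of 2%, three smears yield about 120 infected cells, compared with 36 after a 70% reduction and 96 after a 20% reduction. The first difference is clear, whereas the second is within plausible counting variation.

Given normally growing controls, the conclusion is that Vcn-23 inhibits B. bovis more strongly than B. ovata under these culture conditions, with diminazene confirming that inhibition is detectable in both. The 96-hour IC50 is below 25 µM for B. bovis and can be estimated from the dilution series. For B. ovata it should be reported as above 25 µM, with weak or no demonstrated inhibition. These results would not distinguish killing from slowed replication or impaired invasion, or establish efficacy in cattle.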